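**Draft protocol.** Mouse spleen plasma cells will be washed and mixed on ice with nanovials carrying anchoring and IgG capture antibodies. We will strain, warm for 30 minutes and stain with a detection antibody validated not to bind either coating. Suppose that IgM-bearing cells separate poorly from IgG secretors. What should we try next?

**Comments.** Cross-reaction with the coating is the obvious suspect, but your validation excludes it.

Consider instead the mixing of unlike cells before each is judged by a transferable marker. Neighbours can acquire such markers and be misclassified, as natural killer cells are when they collect CD3 from T cells. Here, IgG released during loading could brighten the IgM cells' nanovials, exaggerating the number of IgG secretors. Human plasma cells do this even on ice, so test for it in mouse cells.

1. Before mixing, give half the cells unconjugated soluble anti-mouse IgG, starting at 25 µg/mL.
2. Load both halves cold, and rinse thoroughly before warming.
3. Keep capture near 30 minutes, as longer collection risks saturation.
4. Compare the halves. If stray IgG is responsible, blocking should lower the IgM cells' signal and preserve the bright population.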